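## A reloaded store is not necessarily fully labeled

When tracing intracellular nitrate, it is unsafe to assume that cells starved and reloaded with nearly pure ¹⁵N-nitrate hold a fully labeled store. In a marine diatom, starvation and reloading can leave the store only about half labeled. Diatom aggregates loaded without starvation also fall well short of the tracer's enrichment.

A well-mixed store yields products with about its own isotope fraction. Counting only ¹⁵N therefore misses unlabeled product, creating a budget gap that looks like leakage, assimilation or another pathway.

## Measure the fraction and correct for it

This procedure is a workable way to account for the dilution:

1. After loading, wash off external tracer with nitrate-free NaCl solution of matching salinity. Take three samples at time zero, centrifuge them and freeze the pellets at -20°C.
2. Measure total stored nitrate with a NOx analyzer, which does not distinguish isotopes. Measure stored ¹⁵N-nitrate with the cadmium/sulfamic acid assay.
3. Calculate f as stored ¹⁵N-nitrate divided by total stored nitrate. Use your own value for each loading.
4. Follow the store and its products in triplicate. Divide the ¹⁵N in each product by f, then compare the sum with the stored nitrate lost.

In dark, anoxic diatom cultures and aggregates, budgets corrected this way come close to closure. The calculation assumes constant f, which you can support by confirming that cells do not refill their store during incubation.

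## Why the label is diluted

One possible explanation is that old nitrate survives starvation. Unlabeled nitrate could also enter during reloading, from carryover or the seawater base, and longer starvation would not remove that source. Dividing by measured f works in either case.

## Checking your own system

Measure f in three washed time-zero samples alongside a standard of known enrichment. If it matches the tracer, look for other sinks or measurement losses; if it is lower, correct the products and investigate only the remaining gap.

## Where this applies

Partial labeling is established for Skeletonema marinoi CCMP 1332 in Baltic seawater media, both in axenic culture and in laboratory aggregates with bacteria. Other nitrate storers, natural aggregates, artificial seawater, longer starvation and growth on tracer for several generations are untested, so treat their labeling as unknown until measured.

By default, measure the store's ¹⁵N fraction at time zero and divide labeled products by it before interpreting any budget gap.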